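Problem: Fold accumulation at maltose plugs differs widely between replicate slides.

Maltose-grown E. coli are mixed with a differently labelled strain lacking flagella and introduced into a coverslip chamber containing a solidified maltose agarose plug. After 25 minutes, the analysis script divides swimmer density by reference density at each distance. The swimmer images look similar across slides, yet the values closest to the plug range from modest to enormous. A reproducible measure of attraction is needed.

Replace the reference strain with swimming controls. Run the responsive strain against buffer-only plugs and a swimming Tar receptor mutant against maltose plugs, imaging both at 25 minutes.

Cells without flagella can leave an essentially empty strip next to the gel, so one cell more or less swings the ratio enormously. The incoming suspension probably fails to displace a still layer of liquid, which swimmers cross in seconds but non-swimmers may need hours to fill. Mixing the culture more thoroughly will not help, and the strip is no evidence of repulsion.

To recalculate, trace the gel boundary itself and measure density in parallel bands of 10 µm or less. Scale each profile to its far plateau, then divide the test profile by a swimming control profile. Use opposite sides of about four plugs per condition.

The explanation remains a proposal, so verify it locally. The strip should be present straight after loading, even without maltose, and should exclude cell-sized beads. Exclusion of swimmers suggests a gel skirt or a wrongly traced edge, while a growing strip suggests flow.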